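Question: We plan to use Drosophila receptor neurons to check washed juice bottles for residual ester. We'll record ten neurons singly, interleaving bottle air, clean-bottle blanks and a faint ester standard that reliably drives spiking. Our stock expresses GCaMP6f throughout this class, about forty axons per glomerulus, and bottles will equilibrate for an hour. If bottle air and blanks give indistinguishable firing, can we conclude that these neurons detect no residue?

Best answer: Most people would ask whether the preparation was still responsive, but your interleaved standard covers that.

The harder issue is that you would test individuals and then make a claim about the group. A shift too slight to distinguish from one individual's variability can become reliable when many are read together, because their random ups and downs tend to offset each other.

A trace of ester might add one spike to each neuron's spontaneous activity. Ten recordings could easily miss it even after averaging, yet the glomerulus receives about forty extra spikes with every puff. Your error would be to pass bottles that the fly's receptor population can still detect.

Report the null as an upper bound on the rate increase, using its confidence interval. It doesn't show that the terminals would be silent. Calcium imaging there can pick up weaker stimuli than single-neuron recordings do, probably by combining all those axons. Support for that is narrow, so bracket the limit with your own ester standards.

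Then image bottle air in six to eight flies, treating the labeled glomerulus as one region and averaging repeats within each. Residue should give a signal above the blank that falls as you dilute the air. If you suspect that leftover detergent alters receptor sensitivity, compare spike dose-response curves with and without it as well, because terminal calcium and firing can diverge.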